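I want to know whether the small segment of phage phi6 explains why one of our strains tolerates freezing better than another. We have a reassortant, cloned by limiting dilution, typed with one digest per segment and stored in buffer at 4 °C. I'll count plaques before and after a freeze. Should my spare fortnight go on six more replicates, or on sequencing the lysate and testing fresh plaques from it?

Best answer: Your conclusion rests on the tube holding one genotype, and that rests on a dilution and a few marker sites. Dilution makes a single founder likely without guaranteeing one. A sparse test can then overlook a second population, and says nothing about changes between its markers. Repeating a measurement on that material only reproduces the same bias more precisely.

Here, if the strains differ greatly, a hardy minority could supply most of the survivors. If the digest assigns your small segment to the fragile parent, but some particles carry the hardy version, you could wrongly rule that segment out.

For phi6 this is a suspicion. In influenza, though, reassortants cloned and typed this way can hold both parents' versions of a segment at levels visible by ordinary sequencing, probably because several particles founded the culture. They often differ from the parental sequences too.

So take the second option. Sequence all three segments from the lysate you will freeze, alongside both parental stocks. Look for double peaks at several positions where the parents differ, and list any new mutations. Sanger traces generally need a minority of 15–25%, so also plaque-purify again, then type and freeze several subclones. Disagreement would suggest a mixture. Subclones share their founder's mutations, so credit the segment only when tolerance also follows it in verified, independently derived reassortants.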